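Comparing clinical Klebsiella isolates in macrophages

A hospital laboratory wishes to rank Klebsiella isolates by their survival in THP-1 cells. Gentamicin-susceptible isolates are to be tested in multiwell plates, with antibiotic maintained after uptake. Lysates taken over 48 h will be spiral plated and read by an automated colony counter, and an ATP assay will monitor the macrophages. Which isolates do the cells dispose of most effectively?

Lysate counts cannot distinguish bacteria killed inside cells from those that left and died in gentamicin. Some adherent-invasive E. coli leave THP-1 cells in viable form even when bulk metabolic readings are normal. Whether these Klebsiella isolates do likewise requires a direct test.

When counts are declining most rapidly, wash twice with PBS, plating the last wash as a carryover control. Add 1 mL of antibiotic-free RPMI. Two hours later, plate the bacteria centrifuged from this medium and, separately, a 1% Triton lysate of the well. Express the medium's count as a fraction of the combined total.

Extracellular division would exaggerate this fraction and would escape an absorbance reading. For each isolate, harvest spare medium at 20 min, remove macrophages by gentle centrifugation, and plate before and after 2 h at 37 °C. Where counts climb, test whether a 20 min window gives detectable release.

Examine the wells as well, since macrophage destruction also produces low counts. Accept the conventional ranking when monolayers are intact and release is consistently low. List any poor survivor with substantial release separately, without describing it as cleared.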